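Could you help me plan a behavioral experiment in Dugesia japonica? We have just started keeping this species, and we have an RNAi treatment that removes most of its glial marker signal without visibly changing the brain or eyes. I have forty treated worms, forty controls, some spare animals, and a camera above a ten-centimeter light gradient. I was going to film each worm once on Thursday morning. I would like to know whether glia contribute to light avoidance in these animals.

Film every worm twice, once rested and once immediately after a sustained period of shaking under direct light. Planarians short of glia can navigate almost normally at rest, yet become slow or fail after stimulation that controls tolerate. Your single recording could therefore miss most of the defect.

1. Find suitable settings with spare controls, since conditions may not carry over between species. Start with 20 minutes in planarian water on an orbital shaker at 50 to 100 rpm, with an LED lamp 25 to 30 centimeters away. Check that the temperature holds steady, and ease the challenge if their phototaxis suffers.
2. On Thursday, exclude room light, start each experimental worm at the five-centimeter mark, and record for five minutes.
3. Challenge both groups in identical dishes and volumes. Leave a few from each group unstimulated, and retest them too, to see what repetition alone does.
4. Film again straight away, with no dark acclimation. Nobody knows how quickly the worms recover, so stagger the dishes to give each the same short delay.
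5. Note the distance from the bright end every minute, including for worms that never reach the dark.
6. Calculate (treated after − treated before) − (control after − control before), with worm and batch as random effects. A negative value is the sign of a deficit brought out by stimulation. Also test each group's mean against five centimeters with Bonferroni-corrected one-sample t-tests, skipping time zero.
7. Check speed and heading to distinguish sluggishness from disorientation, and then stain to confirm depletion.

Treat this as exploratory. The approach has little replication, and the idea that glia are needed to clear transmitters and waste after heavy activity is untested here. Surviving glia could shrink the effect, while a positive result could reflect your gene's role in another tissue.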